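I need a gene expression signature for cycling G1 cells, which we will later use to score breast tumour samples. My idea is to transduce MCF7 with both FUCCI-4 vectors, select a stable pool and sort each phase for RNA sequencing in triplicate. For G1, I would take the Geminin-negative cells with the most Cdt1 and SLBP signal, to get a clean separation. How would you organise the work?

That gate would write signs of arrest into your signature and carry them into every tumour score. In MCF7, the cells highest in both Cdt1 and SLBP show markers of quiescence or senescence, including reduced Ki67 and raised p21. Replicates would simply repeat the error.

Start with the vectors, though. H1-Maroon1 may hold back proliferation in stably transduced U2OS, and MCF7 can be staged through G1, S, G2 and M without it, so drop it before packaging. Digest the mTurquoise2-SLBP plasmid with EcoRI, recover the backbone from a gel, close it by ligation and sequence across the join.

After selection, follow cell numbers in the pool and in parental MCF7 for three to four days. If the pool falls behind, reconsider viral dose, selection and the other reporters. If it keeps pace, split it and wait at least 48 hours before sorting.

At the sorter, display Cdt1 against SLBP for the Geminin-low cells and exclude the corner that is brightest in both. Make your G1 libraries from cells with low Cdt1 and moderate SLBP.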